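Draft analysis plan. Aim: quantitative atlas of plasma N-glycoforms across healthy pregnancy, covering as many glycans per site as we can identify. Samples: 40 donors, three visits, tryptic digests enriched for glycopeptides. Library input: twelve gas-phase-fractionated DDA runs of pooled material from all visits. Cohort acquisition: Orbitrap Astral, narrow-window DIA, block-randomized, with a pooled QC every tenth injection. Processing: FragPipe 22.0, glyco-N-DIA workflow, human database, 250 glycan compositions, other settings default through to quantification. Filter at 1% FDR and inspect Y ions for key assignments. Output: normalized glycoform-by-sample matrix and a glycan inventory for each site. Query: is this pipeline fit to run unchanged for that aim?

Pooling all visits should put pregnancy-specific glycoforms into the library, and gas-phase fractionation helps offset the dilution of rare ones. Randomization and regular QCs cover drift. A list of 250 compositions is reasonable for plasma, provided you report compositions and make no claims about isomers.

That leaves the steps between identification and the final matrix, which are easy to regard as bookkeeping. Library building also selects, since each glycan has to survive conversion as a distinct modification with enough usable fragments. DIA quantification then scores the entries again and, in DIA-NN, can discard a precursor whose signal seems better explained by another. That is sensible for ordinary peptides. Glycoforms on one backbone, however, share many peptide and Y ions and often elute close together, so real ones can look redundant.

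Do narrow windows remove that concern? They separate most compositions by precursor mass, which helps considerably, but they cannot restore anything dropped from the library. Nor do they reliably separate close pairs, such as two fucoses versus one sialic acid, which differ by about one dalton. Your FDR filter and Y ion inspection examine what was retained, and a consistent loss would leave the QCs looking excellent. You could get a reproducible matrix that undercounts glycans at the most heterogeneous sites.

I think that is a credible risk, though I cannot be sure how much the version 22.0 defaults remove. For an atlas aiming at maximum coverage, I would not commit to running it unchanged. First process the library and a few pooled DIA injections, counting compositions per site in the DDA identifications, the exported library and the quantified output. If confident, abundant glycoforms vanish while their siblings remain, adjust the responsible step or extract the full identified list in Skyline before processing the cohort.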